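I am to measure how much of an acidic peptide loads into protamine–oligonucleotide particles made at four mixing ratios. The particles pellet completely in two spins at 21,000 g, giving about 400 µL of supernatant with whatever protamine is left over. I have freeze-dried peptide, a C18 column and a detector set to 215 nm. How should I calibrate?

The usual worry would be stray particles in the supernatant, but these pellet completely. I am less easy about sending solutions of different composition through a packed column and assuming that equal fractions emerge. So much surface offers countless weak footholds, and how much stays behind can depend on what else is dissolved. Beads that hold vesicles during RNA loading take up RNA themselves, for instance, unless a carrier RNA gets there first.

My flow path is probably such a surface. If water standards lose more peptide than supernatants do, the calibration will be too shallow, so I will overstate free peptide and understate loading. Since leftover protamine varies with mixing ratio, I could even rank the formulations wrongly.

What is known for this system is that acidic peptide can stay behind and elute with the next injection, particularly with little protamine present. Even 98% acetonitrile may not cure this, whereas protamine helps, possibly by ion pairing.

I will therefore spin first, so that extra protamine cannot alter loading. Then 190 µL of every standard and supernatant gets 10 µL of 1.5 mg/mL protamine, a starting spike of 75 µg/mL. I will check for cloudiness and overlapping peaks, and follow the highest standard with a protamine-only blank. If peptide appears there, I will increase the spike in all vials.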